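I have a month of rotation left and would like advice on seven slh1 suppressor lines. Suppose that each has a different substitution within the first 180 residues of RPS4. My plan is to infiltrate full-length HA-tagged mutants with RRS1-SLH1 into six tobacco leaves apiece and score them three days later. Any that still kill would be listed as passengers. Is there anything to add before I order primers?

Yes, order primers for RPS4 residues 1–250 with a GFP tag too. Your rule would throw out A38V and L101F, which come from suppressed plants and still kill in the full-length pair, yet eliminate death caused by the TIR domain alone.

Infiltrate all seven mutant fragments without RRS1 or effector, beside the wild-type fragment, while running your planned assay. Blot both formats at two days and score at three. A fragment that accumulates but doesn't kill has lost its autoactivity. That falls short of proving it causes suppression, but keep the allele off your passenger list.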